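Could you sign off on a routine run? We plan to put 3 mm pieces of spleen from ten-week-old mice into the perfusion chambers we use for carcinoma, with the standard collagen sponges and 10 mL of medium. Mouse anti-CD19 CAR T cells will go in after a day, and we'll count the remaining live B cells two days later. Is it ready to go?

You're carrying a holder over from a cohesive tissue to one whose cells readily come loose. Where cells have little grip on their surroundings, flow can gradually strip them out. Human tonsil loses lymphocytes from sponges, probably for that reason, and also survives poorly in them. I suspect spleen will do likewise, in which case B cell loss would overstate killing, and your controls might have few targets left.

For human tonsil, the remedy is 0.5% agarose, which also preserves lymph node well. Despite the fine pores, small numbers of circulating CAR T cells get into the embedded pieces and deplete B cells in about two days. Neither point is established by this method for mouse spleen, so pilot it first.

Divide each spleen between sponges and agarose, using four pieces per 300 µL, poured at 40 °C. Perfuse both identically for three days, count cells in tissue and medium, and compare viability with fresh pieces. If agarose does better, adopt it, judge killing against untransduced T cells, and confirm entry in sections.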